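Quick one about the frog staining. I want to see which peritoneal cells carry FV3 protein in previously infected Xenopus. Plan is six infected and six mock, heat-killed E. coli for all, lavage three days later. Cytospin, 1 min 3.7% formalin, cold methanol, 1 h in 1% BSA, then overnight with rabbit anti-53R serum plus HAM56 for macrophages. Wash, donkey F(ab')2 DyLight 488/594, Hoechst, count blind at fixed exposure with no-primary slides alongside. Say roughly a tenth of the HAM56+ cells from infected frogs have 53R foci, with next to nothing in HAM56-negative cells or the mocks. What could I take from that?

Let's ask what else could light up a macrophage. Stimulated cells can bind rabbit IgG nonspecifically, and whole serum may recognise ingested E. coli. Our F(ab')2 secondaries and no-primary slides don't exclude either. But the mocks received the same bacteria and serum, and their macrophages are essentially blank. For that control to fail, earlier infection would have to create strong, focal stickiness in a subset of cells when bacterial stimulation alone produces almost none. That is much less likely than viral antigen. Infection-related autofluorescence would show on our infected no-primary slides.

Next we ask how the protein got there. Macrophages eat infected debris, which could account for some or even all of the foci. That limits claims about replication, but those cells would still carry viral protein, which is our question.

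So we can reasonably conclude that about a tenth of the HAM56-positive peritoneal macrophages recovered from previously infected, bacterially stimulated frogs contain detectable FV3 53R, and that macrophages are the main carriers in the lavage. This fits persistence in macrophages. Showing infectious virus would need an infectivity assay, and showing that the bacteria reactivated it would need infected, unstimulated frogs.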